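Delete a gene with the mouse line Aldh1l1-CreERT2, and you might hastily credit every consequence to astrocytes, the brain's support cells for which the line is known. But Schwann cells, which wrap nerves in the tongue, carry the same marker, and those nerves can lose the protein too.

Now think of turning rat fat stromal cells into myelin-forming cells. The marker O4 seems a fair way to count successes, yet one reprogramming factor alone switches it on in flat, unconverted cells. Both markers earned their reputations in one setting, and have additional owners in another.

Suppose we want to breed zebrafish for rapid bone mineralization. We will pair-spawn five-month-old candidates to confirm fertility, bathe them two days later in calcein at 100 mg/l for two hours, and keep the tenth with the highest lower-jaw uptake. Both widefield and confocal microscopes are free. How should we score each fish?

Once again a single label decides what counts, and anything else that accepts it will be added to the total. Calcein is our O4, and bone is our astrocyte. What corresponds to the Schwann cell? Analogy can't tell you that, but anatomy can: the jaw's skin carries horny spikes called breeding tubercles. Count them as bone and we may select parents for their skin.

Calcein stains the tubercles' dead, keratinized caps. That signal can vanish within a day when caps are shed, particularly after spawning, and they stain again only after 7–14 days. A good candidate could therefore lose its place by having just shed. Control wells help with the rat cells, but no control fish can tell us the state of this animal's caps.

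So use the confocal, with the pinhole near one Airy unit. Find the skin surface by reflection, mask the epidermis in each stack before projecting, and rank the fish on the bone beneath.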